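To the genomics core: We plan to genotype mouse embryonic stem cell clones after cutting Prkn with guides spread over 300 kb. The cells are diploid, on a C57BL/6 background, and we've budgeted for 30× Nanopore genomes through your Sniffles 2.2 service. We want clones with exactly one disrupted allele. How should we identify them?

Reply: You need to show that one allele is untouched, using software that rejects whatever falls outside preset limits. Real but atypical changes then pass for normal. Likewise, PCR sizing can clear a fly line that lacks the protein, possibly because its lesion is small and distant.

In human genomes, the default depth filter above 50 kb can pass one deletion and discard a larger one on the other allele. We suspect that your double knockouts could similarly look heterozygous.

Leave single-call clones undetermined until we've compared their binned depth with the parent's, over Prkn and a few flanking megabases. We'll also rerun with `--long-del-coverage 1.5`, confirming additions by depth and junction reads, and check for small indels. We'll read large gains from depth, as tuning and realignment can leave them uncalled.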